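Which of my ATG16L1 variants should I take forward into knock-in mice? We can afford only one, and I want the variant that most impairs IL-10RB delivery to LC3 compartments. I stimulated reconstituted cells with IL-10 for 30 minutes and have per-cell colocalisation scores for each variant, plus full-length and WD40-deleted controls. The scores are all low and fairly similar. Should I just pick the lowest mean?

Don't choose from those scores. IL-10 alone leaves this overlap close to background, probably because contact is transient, so the lowest mean may be noise. Repeat with 75–100 nM bafilomycin A1 for one to two hours before stimulation, and maintain it throughout. Needing WD40 does not make a readout bafilomycin-sensitive, and here the drug exposes the WD40 dependence. Evidence for resolving subtle variants is lacking, so require clearly separated controls first. Then choose a variant with a reproducibly low (variant − deletion)/(full-length − deletion).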